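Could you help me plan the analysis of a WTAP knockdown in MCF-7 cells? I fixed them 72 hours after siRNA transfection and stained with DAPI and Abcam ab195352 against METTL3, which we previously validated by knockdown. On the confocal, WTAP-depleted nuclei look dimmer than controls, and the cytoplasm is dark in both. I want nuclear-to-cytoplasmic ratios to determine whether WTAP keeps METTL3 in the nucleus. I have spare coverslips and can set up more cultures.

A quick analysis would report nuclear loss with no movement into the cytoplasm, and could miss the very relocalization you are testing. In immunofluorescence, ab195352 gives little cytoplasmic signal even when METTL3 is there. Your validation showed specificity, which says nothing about protein the antibody fails to see. Reprocessing cannot recover that signal.

1. Restain with Proteintech 15073-1-AP. This is the decisive change, because it labels nuclei comparably and also detects the cytoplasmic pool.
2. Run a dilution series on control and METTL3-depleted cells. Keep the dilution that separates them best in both compartments, since nonspecific haze can resemble cytoplasmic protein.
3. Include a positive control. Treating with 5 mM aspirin plus 3 mM nicotinamide for 24 hours can shift METTL3 into the cytoplasm of breast cancer cells.
4. Fractionate sister cultures from every condition. Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin. You can use ab195352 here, as it detects both pools on denaturing blots.
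5. If you can, express knockdown-resistant tagged METTL3 in METTL3-depleted cells. Confirm that anti-tag and anti-METTL3 staining shift together with your fixation.
6. Once the positive control shows cytoplasmic staining, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) for each cell. Plot the two compartments individually too.

Relocalization should appear as a cytoplasmic gain in both images and fractions, although the ratios need not be equal. If clean fractions show a gain that staining does not, distrust the staining. Dimmer nuclei with a flat cytoplasm and unchanged total protein should also make you suspicious.

This advice rests on work from a single laboratory, so verify your lot in your cells. A hidden epitope is a possible but unproven explanation, and it is not established that changing fixation would rescue the Abcam stain.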